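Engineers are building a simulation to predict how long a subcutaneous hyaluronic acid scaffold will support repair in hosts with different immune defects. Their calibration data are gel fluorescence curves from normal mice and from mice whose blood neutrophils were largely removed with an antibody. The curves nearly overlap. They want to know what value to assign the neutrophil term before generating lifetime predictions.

Antibody depletion usually leaves some working neutrophils inside implants. Suppose, illustratively, that rate = min(aN, M), with N local neutrophils, activity a and ceiling M. Overlapping curves then require only that the survivors reach M, although setting a to zero stops degradation. These data therefore cannot justify a zero term.

Constrain activity using gp91phox-deficient mice and matched controls. Constrain number by sampling implants through irradiation, stem cell transplantation and recovery. Keep the term if oxidase loss stalls degradation and returning neutrophils accompany its restart, remembering that both interventions also affect macrophages.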